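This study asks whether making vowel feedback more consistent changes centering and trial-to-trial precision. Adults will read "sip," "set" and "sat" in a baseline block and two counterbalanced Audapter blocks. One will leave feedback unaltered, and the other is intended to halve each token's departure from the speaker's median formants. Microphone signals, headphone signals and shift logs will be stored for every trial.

The delivered reduction will be established before behavior is analyzed. Shifting errors are large relative to natural deviations, so even gain 0 may leave approximately half. That estimate rests on one implementation, so we will pilot gain 0 and increase it only if R, defined below, falls clearly under 0.5.

An independent offline tracker will measure both signals at 5–30% and 40–60% of each vowel, since logs record only intended shifts. Formants will be expressed as c = 1200 × log2(F / baseline median), using offline medians per speaker, vowel and window. Trial distance will be D = sqrt(c1² + c2²), and each speaker's R will be mean heard D / mean produced D.

We will confirm R near 1 with unaltered feedback and screen tracks for errors and offsets. All ratios will be reported. Speakers with R of at least 1 under attenuation will be excluded from behavioral tests.

Centering will be interpreted against R, and a null result under partial attenuation will not be read as independence from hearing. Produced distance will be examined in 15-trial stages, with 95% ellipse areas distinguishing spread from drift.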